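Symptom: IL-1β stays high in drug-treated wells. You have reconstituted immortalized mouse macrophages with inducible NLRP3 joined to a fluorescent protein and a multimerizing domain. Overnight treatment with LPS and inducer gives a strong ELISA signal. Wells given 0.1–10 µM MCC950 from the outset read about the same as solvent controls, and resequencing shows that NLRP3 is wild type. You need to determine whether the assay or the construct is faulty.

Likely cause: Both may be sound. MCC950 stabilizes the closed NACHT domain, and clustering imposed by a fusion partner seems to loosen it. The protein can then resist MCC950 while still relying on NACHT. Earlier dosing will not fix this, so concentrate on testing other inhibitors.

1. Classify the fusion. Image primed, induced cells and measure IL-1β with and without nigericin. Puncta together with trigger-free release make resistance plausible. A membrane-tethered construct that needs nigericin should remain sensitive.
2. Validate the MCC950 on wild-type NLRP3 stimulated with nigericin and on R258W. This disease mutant follows your trigger-free schedule but should be inhibited. If either control fails, resolve the drug or assay problem first.
3. Prepare separate titrations alongside MCC950. Use the covalent inhibitors oridonin (0.5–2.5 µM) and RRx-001 (0.1–0.5 µM), the reported ATP-site inhibitor CY-09 (1.5–6 µM), and the deubiquitinase inhibitor G5 (0.3–1.25 µM).
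4. Pretreat for 30 minutes, add LPS and inducer, and take supernatants after about 11 hours. Calculate 100 × treated/vehicle, using each construct's own vehicle wells.
5. Repeat the panel on a trimerized pyrin domain, which recruits ASC without NACHT. Exclude doses that inhibit it, since they affect priming, survival or later steps.
6. Introduce a Walker A mutation into the fusion to prevent ATP binding. Confirm expression and measure release again.

Interpretation: If the other compounds inhibit progressively and the Walker A mutant is inactive, report an MCC950-resistant fusion that still signals through NACHT. If nothing inhibits and ATP binding is dispensable, suspect that the tag is simply bringing pyrin domains together.

Limits: Support comes from only a few engineered fusions in immortalized mouse macrophages. Neither loosening nor loss of drug binding was measured directly. Test human or endogenous NLRP3 separately before expecting similar resistance.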